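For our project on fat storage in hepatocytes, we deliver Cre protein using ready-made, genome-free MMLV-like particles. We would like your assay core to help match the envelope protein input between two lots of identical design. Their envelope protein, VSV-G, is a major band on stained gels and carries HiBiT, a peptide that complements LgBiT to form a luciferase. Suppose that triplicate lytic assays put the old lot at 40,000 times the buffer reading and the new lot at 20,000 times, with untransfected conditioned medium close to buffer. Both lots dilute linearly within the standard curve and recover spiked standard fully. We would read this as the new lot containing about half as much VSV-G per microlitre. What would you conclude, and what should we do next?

The question is whether anything other than the amount of VSV-G could produce this twofold gap. Background is the easiest candidate to test. Buffer contributes one part in 20,000 of the weaker signal, and untransfected medium adds little more, so subtracting either leaves the ratio untouched.

Signals this bright could saturate the detector or exhaust LgBiT or substrate, which is worth considering for a protein abundant enough to be a major gel band. But saturation would bend the dilution series, and both lots dilute linearly within the standard curve. An inhibitor carried over in the new lot fails for similar reasons, since it should weaken on dilution and suppress the spike, which you recover fully.

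A soluble spike cannot show that a tag on a membrane protein is fully accessible, so that needs separate thought. However, the lytic reagent dissolves the envelope, and both lots carry the same fusion in the same particle design. Any reduction in brightness caused by the tag's surroundings should apply to both and cancel in the ratio. It could affect an absolute concentration read from the standard, but you only need a comparison. Cleaved tag could also give light, yet nothing here suggests that cleavage differs between lots, and the prominent band shows that plenty of the protein itself is present.

Finally, VSV-G can leave cells on vesicles as well as on virus-like particles, and the assay counts both. The result therefore cannot say whether the new lot has fewer particles or less envelope on each, or how much Cre it delivers. Those would be different claims from yours, and matching total envelope input does not depend on them.

None of these alternatives gives me a reason to doubt your reading, and I am confident that the new lot contains about half as much VSV-G per microlitre. Use two volumes of the new lot for each volume of the old, bring them to the same final volume, and go ahead with the hepatocytes.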